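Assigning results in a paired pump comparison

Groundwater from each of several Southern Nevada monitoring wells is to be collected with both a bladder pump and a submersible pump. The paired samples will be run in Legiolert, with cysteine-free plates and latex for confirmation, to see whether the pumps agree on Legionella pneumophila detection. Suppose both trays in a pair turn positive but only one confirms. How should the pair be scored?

Leave the pair unscored and mark the unconfirmed tray presumptive. In this groundwater, some Legiolert wells holding L. pneumophila produce weak growth on cysteine-free BCYE and no latex reaction. Calling them negative creates a disagreement between pumps that both collected the organism.

Pellet 1 mL of fluid from a large positive well (13,000 × g, 2 minutes) for mip qPCR or MALDI-MS, without isolating colonies. Neither method relies on the traits that failed. Score the pair as agreeing if the species confirms, and as disagreeing only after additional positive wells also fail species testing.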